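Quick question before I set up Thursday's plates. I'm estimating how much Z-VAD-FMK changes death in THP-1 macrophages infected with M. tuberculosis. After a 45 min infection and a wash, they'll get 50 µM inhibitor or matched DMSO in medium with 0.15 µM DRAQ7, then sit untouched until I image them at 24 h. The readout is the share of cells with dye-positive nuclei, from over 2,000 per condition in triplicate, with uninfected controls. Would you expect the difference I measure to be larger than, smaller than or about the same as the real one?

If this gave you the wrong difference despite clean controls, I'd look first for dead cells that had dropped out of the count. Uninfected wells contain too few deaths to reveal that, and losing corpses from the arm with more death would shrink the gap. However, your only wash comes before treatment, the dye is present throughout, and nothing is aspirated before imaging. Lysed macrophages generally stay on or settle to the bottom, with nuclei that remain stainable over this period. Losing a tenth of the dead cells in both arms would shrink the difference by only roughly a tenth or less, so a serious error would need widespread disappearance. That is more of a concern over several days than at 24 hours.

The second possibility is that Z-VAD changes how cells die, and so how readily you see them. Early apoptotic cells exclude DRAQ7, whereas necrotic cells admit it immediately. A large pool of apoptotic cells with intact membranes in the DMSO wells could therefore hide some protection. But much of the death caused by M. tuberculosis in these cells is lytic, and uncleared apoptotic cells become permeable within hours, so I'd expect that pool to be modest. If Z-VAD diverts cells into necroptosis, those deaths are part of its real effect, and the dye will count them.

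Your DRAQ7 concentration is also low, which could leave some nuclei dim. With long exposure and strong concentration of the dye on DNA, though, they should remain distinguishable from live cells, and you are scoring positives without needing to quantify their brightness.

I'd expect your measured difference to be about the same as the real one. Go ahead on Thursday, use the same threshold for both arms, and report it as the percentage-point change in cells that have lost membrane integrity by 24 hours.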